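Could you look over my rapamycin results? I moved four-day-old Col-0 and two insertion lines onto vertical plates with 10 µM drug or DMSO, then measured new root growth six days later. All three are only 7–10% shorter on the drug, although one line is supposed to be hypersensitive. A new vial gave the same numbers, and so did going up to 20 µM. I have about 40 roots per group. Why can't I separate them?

The likeliest problem is rapamycin itself. Arabidopsis responds poorly because its FKBP12 is inefficient at forming the inhibitory complex with rapamycin and TOR. On plates, that inhibition can also fade within a day or two, possibly through precipitation, so a six-day total could make even a hypersensitive line look normal. More roots won't help, and 20 µM may only add precipitate.

To check, repeat at 10 µM, marking tips at transfer and daily. Divide each day's growth by that line's DMSO growth on the same day. If the ratio climbs back towards 1, compare all lines over the same early window, probably the first two days.

Also test AZD-8055, which inhibits TOR directly and steadily. Try 0, 0.03, 0.1, 0.3, 1 and 3 µM, adding it to agar cooled to about 50 °C, with 0.1% DMSO throughout. Expect Col-0 growth to halve somewhere around 0.3 to 1 µM, with hypersensitivity clearest at or below that range.

Put all three genotypes on each plate, use four plates per dose, express growth relative to each line's own DMSO control, and compare IC50s over three runs. Confirm any shift with Torin 2.

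If neither assay separates them, check that the insertions are homozygous and disrupt the transcript, then check the conditions behind the original claim. If you need rapamycin specifically, as for a question about FKBP12, try submerged liquid culture, where seedlings respond better, or cross into an FKBP12-overexpressing background.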